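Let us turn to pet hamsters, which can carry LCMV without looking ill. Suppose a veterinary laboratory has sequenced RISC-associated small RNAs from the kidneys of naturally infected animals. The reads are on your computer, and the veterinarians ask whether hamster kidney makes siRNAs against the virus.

You will be tempted to count everything viral between 21 and 23 nucleotides. But LCMV's 5′ ends shed fragments, apparently largely without Dicer, that accompany RISC and spill upward from 20 nucleotides. Their signature is an extra, untemplated 5′ G. So align with soft clipping, restore clipped bases to the length, and give terminal reads with that G their own column. Leave the other terminal reads in, because likely siRNAs gather there. The evidence is thin and may not transfer to hamsters, so inspect your commonest reads and report both totals.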